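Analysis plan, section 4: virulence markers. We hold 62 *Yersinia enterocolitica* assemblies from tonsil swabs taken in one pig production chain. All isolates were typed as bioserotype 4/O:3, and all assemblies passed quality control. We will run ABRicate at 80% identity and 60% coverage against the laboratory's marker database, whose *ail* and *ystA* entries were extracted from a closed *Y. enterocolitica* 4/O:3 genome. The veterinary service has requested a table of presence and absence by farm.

The *ail* reference comes from the same species and bioserotype as our isolates. Their copies should be nearly identical to it and clear 80% identity comfortably, so the standard screen is appropriate.

The source matters because a database may represent a gene with another species' version, too divergent to pass the cutoff. That is the likely reason ABRicate with VFDB, at these same thresholds, can miss *ail* in every *Y. enterocolitica* carrier while detecting other virulence genes and *Y. pseudotuberculosis ail*. Negatives from such a search cannot be reported until it has been validated on a carrier of the same species and confirmed by annotation. Our search has no such gap between reference and sample.

We will therefore proceed as planned. We will screen all assemblies with the usual run controls, combine the outputs with `abricate --summary`, and score each marker as present when it meets both thresholds and absent otherwise. The report will give counts by farm, along with the software and database versions, reference accession, thresholds and control results.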